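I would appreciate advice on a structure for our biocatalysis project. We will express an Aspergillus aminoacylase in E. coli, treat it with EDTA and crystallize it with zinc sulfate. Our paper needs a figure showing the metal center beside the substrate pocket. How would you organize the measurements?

Confirm the element before drawing it. Trypanosoma brucei acidic leucine aminopeptidase, similarly prepared, can carry what is most likely manganese, so check yours. One anomalous peak cannot distinguish that from zinc.

Measure X-ray fluorescence at 0.98 Å on the crystal and surrounding solution separately. Zinc alone, above that blank, justifies zinc at sites with strong anomalous peaks and fitting geometry. For any other result, make anomalous maps at 0.98 and 1.305 Å from one crystal. Zinc's peak collapses at the longer wavelength, while manganese and several other metals strengthen. Draw the element that agrees with both maps and spectrum.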